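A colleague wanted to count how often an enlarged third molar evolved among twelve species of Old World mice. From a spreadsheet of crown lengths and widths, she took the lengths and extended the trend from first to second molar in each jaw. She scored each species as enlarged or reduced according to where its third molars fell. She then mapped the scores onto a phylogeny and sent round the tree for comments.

Scores like these come from reducing each crown to one number. Because widths can follow a different trend from lengths, a species scored as enlarged might be reduced by area, changing the count of origins. Neither measure has proved better. She should compute D = (M3 − 2M2 + M1)/M1 from both length and length × width on the same jaws, bootstrap 95% intervals for each species' means, and leave scores unresolved where intervals include zero. She should then map each measure separately and report both counts, identifying any species that switch.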